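Treatments that open up a specimen can take away its most vulnerable contents, leaving gaps that pass for biology. Today I read about two examples.

When cultured Toxoplasma cysts are stained with mild detergent in every solution, older ones can lose a membrane-associated protein from their edges. It appears to migrate inward with age, yet a short detergent exposure leaves it in place.

In schistosome larvae, a protease used to admit antibodies often wipes out tubulin labelling of nerves, probably by destroying what the antibody recognises. Cilia in the same animal remain bright. In each case, a method that suits one target fails another.

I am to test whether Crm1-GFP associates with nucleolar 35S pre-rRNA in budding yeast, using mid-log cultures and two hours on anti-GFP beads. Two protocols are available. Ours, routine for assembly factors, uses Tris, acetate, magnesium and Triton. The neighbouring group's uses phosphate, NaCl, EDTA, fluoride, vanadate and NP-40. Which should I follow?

Ours is tempting, but its record concerns other proteins. Those assembly factors are my bright cilia, while Crm1's contacts must endure hours of soaking, like the protein at the cyst edge. If they give way, I will wrongly decide that Crm1 arrives only later in assembly.

Analogy cannot pick the buffer, and I would have guessed that magnesium was safer. In fact, our buffer can lose every pre-ribosome association of Crm1, while the second recovers 35S, 27S and 20S without extra Ran. That finding is qualitative and unexplained, so I will copy the entire formulation: 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with inhibitors and 0.2% final NP-40. Known pre-40S and pre-60S cargoes must appear before I believe any negative for 35S.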